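Read hastily, a rescue in W303 yeast says that one mutation is enough to fix a division defect. But W303 also has a truncated BUD4 gene, and with that repaired the rescue can be incomplete. The reason is still unknown.

Likewise, you might call all delivery into control hamster cells nonspecific, because they lack the human receptor your particles target. Some probably comes through the hamster's own receptor. Each time, the supposedly neutral stock is contributing.

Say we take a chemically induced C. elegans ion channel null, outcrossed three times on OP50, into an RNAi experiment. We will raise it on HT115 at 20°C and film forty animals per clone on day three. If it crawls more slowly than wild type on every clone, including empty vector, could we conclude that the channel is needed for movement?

Again, a whole genome is being presumed neutral. Another mutation could be this worm's BUD4, and the empty-vector plate, like the hamster control, could have biology of its own. We would award the channel a function it may not have.

In fact, a background mutation can be almost silent on OP50 and severe on HT115 without RNAi. Losing the copper importer chca-1 slows both growth and movement in just this way. So first compare outcrossed lines with an independent null, for development and crawling, on pure HT115. Begin with bleached eggs, as 1% OP50 can blunt the defect. Implicate the channel only if both alleles are slow and its gene rescues them.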